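Counting parasite cysts in mosquito guts is meant to forecast how many insects will become able to pass on malaria. In mild conditions it does well. At high temperatures, though, many infections get no further than the gut, and a forecast that ignores the salivary glands comes out far too high.

A quick test of immune cells has a comparable weakness. It records a chemical signal minutes after B cells meet the messenger IL-13. Some people's cells carry a clipped receptor that sends the signal but hinders the response, so they score better than they perform. In each case, a good start is credited as a finish.

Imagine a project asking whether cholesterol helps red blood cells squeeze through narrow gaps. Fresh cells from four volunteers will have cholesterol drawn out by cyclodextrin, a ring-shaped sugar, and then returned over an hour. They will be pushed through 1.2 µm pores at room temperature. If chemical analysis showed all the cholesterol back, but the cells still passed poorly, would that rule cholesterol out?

The analysis documents only the start of a recovery, and cannot register anything that goes wrong afterwards. Cholesterol in the cell is like the parasite in the gut or the signal just sent: it has yet to be shown to end up where it should. The researchers would overrate their repair and might abandon a correct idea.

As it happens, red cells keep tiny cholesterol-rich patches around their rims. Add-back can replace the whole amount while these patches stay missing and filtration stays poor, although their loss isn't proven to be the cause. The chemistry therefore needs microscopy beside it. Label living cells with the fluorescent cholesterol probe mCherry-D4, count patches at the rim and centre separately, and call the cells restored only when number and position match the same volunteer's untreated cells.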